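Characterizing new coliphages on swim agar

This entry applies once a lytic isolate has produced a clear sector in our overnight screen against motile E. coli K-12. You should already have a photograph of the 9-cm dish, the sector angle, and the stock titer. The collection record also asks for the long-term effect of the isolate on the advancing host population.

1. Leave the screening angle out of your forecast. Dead hosts consume no attractant, so the resulting gradient can bend both flanks inward until they merge around a narrow, moving infection.
2. Transfer hosts repeatedly from the colony rim until migration speed levels off. Otherwise, faster mutants will warp the outline.
3. Pour a 24-cm plate with 0.2–0.3% agar and inoculate near a corner. Distance matters most, because merging may need around 15 cm. Stiffer agar can disrupt migration and phage transport.
4. Spot phage about 2 cm ahead, varying the dose between plates. An isolate may need anywhere from a few particles to thousands.
5. Add mineral oil to prevent drying, and photograph for about 48 hours. Inward curvature may take most of a day to appear.
6. Subtract each frame from the next, so that lysis behind the front does not inflate the measured gap.
7. Record stable transport only if gap width levels off and infection and front advance equally fast. Note the duration, since this assay covers days on uniform agar and does not address resistance evolution.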